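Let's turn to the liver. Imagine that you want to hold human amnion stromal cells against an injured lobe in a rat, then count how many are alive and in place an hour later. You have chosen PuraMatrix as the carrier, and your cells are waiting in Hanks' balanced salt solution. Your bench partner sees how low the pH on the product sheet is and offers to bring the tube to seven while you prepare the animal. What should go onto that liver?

You should use peptide that has never met the base. Sodium hydroxide turns it into compact lumps, and more of your cells die. Ah, you say, I'll sonicate the lumps first. Survival does recover, and the material even stays on a tilted slide. But on a beating heart it is almost gone within the hour, probably because a cohesive coat has to finish forming in place.

So accept some acidity. Prepare the peptide at 1.6 to 2.0 percent in about ten percent sucrose. When the organ is exposed, gently mix it one to one with your cell suspension and drip it on. The salts start the gelling. You now have 0.8 to 1.0 percent peptide at pH four to five, which these cells tolerate for an hour. Go weaker and it holds poorly. Reach 1.2 percent and you lose viability.

This recipe comes from the heart, so the liver needs its own check. Compare dead-cell staining with saline at ten and sixty minutes, then look for labeled cells on the lobe an hour after closing.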